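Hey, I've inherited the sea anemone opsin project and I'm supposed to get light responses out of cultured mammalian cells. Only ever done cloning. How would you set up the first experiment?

I'd start by expressing the opsin in HEK293T cells and looking for a flash response with GloSensor, a live cAMP reporter. Some cnidarian opsins signal through Gs, though yours may not. Use a codon-optimised construct with a C-terminal 1D4 tag so you can check expression, and have someone take you through cell culture first.

Seed about 30,000 cells per well in a white 96-well plate and transfect the next day with 50 ng each of opsin and reporter. Include reporter-only wells and box jellyfish opsin (JellyOp) as a positive control, all in triplicate. A day later, add 10 µM 9-cis-retinal overnight, or 11-cis if available, since opsins need a chromophore. From then on, keep the plate in foil and work under dim red light.

Equilibrate for one to two hours at room temperature in CO2-independent medium with 2 mM luciferin. Read five minutes of baseline, flash with a white LED for ten seconds, then read for 20 minutes. White plates glow briefly after illumination, so compare against the reporter-only wells, and keep a duplicate plate dark.

A rise suggests Gs. To catch Gi, raise cAMP in parallel wells with about 1 µM forskolin and look for a light-induced drop. If only JellyOp responds, stain for the tag, then try near-UV light and an aequorin calcium assay for Gq.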